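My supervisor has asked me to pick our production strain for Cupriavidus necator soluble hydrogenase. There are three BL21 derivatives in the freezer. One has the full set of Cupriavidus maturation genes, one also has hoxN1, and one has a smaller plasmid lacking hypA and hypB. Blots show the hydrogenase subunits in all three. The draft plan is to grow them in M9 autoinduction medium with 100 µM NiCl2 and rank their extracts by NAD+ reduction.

Ranking at a single high dose could mislead me, because these strains respond differently to nickel.

With HypA and HypB, 1 µM should be sufficient even without the permease. HoxN1 should raise activity two- to threefold at low nickel, but 25–100 µM can cut that strain's activity substantially and slow its growth. The draft would therefore handicap my likeliest winner. Nor can I imitate HoxN1 by pouring in more metal. Only the strain lacking HypA and HypB should welcome high doses, and its rescue will be partial.

So each strain gets 0, 0.3, 1, 5, 25, 100 and 500 µM, in triplicate, for 38 hours at 23°C. I'll note cell density, lyse under argon with 50 mM succinate, and assay under H2 with 5 µM NADH to avoid the lag. Then I'll compare strains at the lowest dose that maximizes each one's U/mg.

These expectations may fail here, since other labs' outcomes are inconsistent. For unexplained reasons, the IPTG-induced regulatory hydrogenase can prefer 100 µM despite a permease. Running the whole range is my check.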